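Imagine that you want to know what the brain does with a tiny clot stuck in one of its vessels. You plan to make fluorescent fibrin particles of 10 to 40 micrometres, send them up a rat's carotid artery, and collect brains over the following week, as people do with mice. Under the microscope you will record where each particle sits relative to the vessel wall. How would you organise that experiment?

Start with the clock, because it matters most. Some clots reportedly last about a week in mice, but in rats they can be undetectable after one day, inside and outside the vessels, even though your injection worked. Nobody has established why. An empty section won't tell you that a clot was cleared or that it crossed the wall. So plan to look at fibrin at about one hour, and let polystyrene beads cover the days.

First, prepare the particles. Give a clot animal 10,000 labelled clots, with the fewest beads of a second colour that you can reliably find. Those beads are your proof of delivery. Give a bead animal 25,000 beads of 15 micrometres and 5,500 of 25 micrometres, in 200 microlitres of PBS with 2% BSA. Expect that dose to open the blood-brain barrier and swell the hemisphere.

Next, temporarily ligate the external carotid and occipital arteries. Inject the common carotid through a 29 gauge needle, stop the bleeding and remove the ligatures.

Collect the clot animals at about an hour and the bead animals on days one, three and seven. Five minutes before perfusion fixation, give fluorescent tomato lectin intravenously at 1 milligram per kilogram. Stain the sections for laminin.

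Drop animals with far too few beads, which will be roughly one in five, and score particles as inside, leaving or outside. Nearly all beads will be inside on day one, and about half leaving or outside by day seven. Don't transfer those fractions to clots, since cultured endothelial cells take up the two materials differently.

Do you still want later fibrin samples? Then first examine a few co-injected rats at 1 and 24 hours. If beads are absent, repair your injection. If only clots are absent at one hour, check the label and look sooner. If clots disappear in between, stain for fibrin to detect label loss and stay early. If they persist, extend your time course.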